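Housing flies singly in sealed microplates is meant to make lifespans easy to compare. With weekly plate changes, however, some strains die early, probably in accidents with condensed water, while others cope. A difference in tolerance of the housing then resembles a difference in ageing.

Fish eggs offer a related surprise. Two DNA constructs yield similar amounts of protein when injected into medaka cytoplasm, the customary site. In yolk, one pulls far ahead, possibly because its promoter is especially active around the yolk. Both comparisons depend on a default that suits the contestants unequally.

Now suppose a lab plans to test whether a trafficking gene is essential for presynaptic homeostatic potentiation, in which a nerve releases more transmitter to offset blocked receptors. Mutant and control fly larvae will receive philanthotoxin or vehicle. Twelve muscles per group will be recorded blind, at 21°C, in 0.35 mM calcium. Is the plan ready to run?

Again, two kinds of animal meet one setting, which may lie outside the range of only one. Calcium takes the place of the changing schedule or injection site, and here it is about a quarter of the assumed natural level. For reasons still unknown, some mutants show no potentiation in such saline yet compensate at 1.5 mM. The lab could declare a gene essential when the synapse can manage without it.

The plan needs two additions. First, repeat all four groups at 1.5 mM calcium with unchanged magnesium, using voltage clamp to measure the larger responses accurately. Second, separate triggering the response from displaying it: apply toxin in low calcium, switch to 1.5 mM and record immediately. If the packets of transmitter released double when each packet's effect halves, the trigger was probably intact, and the report should say that the mutation makes expression of potentiation sensitive to calcium.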